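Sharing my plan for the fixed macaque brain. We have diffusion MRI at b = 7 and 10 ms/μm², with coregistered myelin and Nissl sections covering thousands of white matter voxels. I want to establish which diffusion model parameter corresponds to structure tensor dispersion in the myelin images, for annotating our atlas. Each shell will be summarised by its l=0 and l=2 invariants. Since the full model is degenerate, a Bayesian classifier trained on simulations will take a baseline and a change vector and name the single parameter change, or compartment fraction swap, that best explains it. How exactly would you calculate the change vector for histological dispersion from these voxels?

The obvious calculation is to subtract mean invariants in low dispersion voxels from those in high dispersion voxels, or regress each invariant on dispersion alone. With thousands of voxels, either would be precise. But your classifier assumes that one thing changed, and moving from coherent callosum to dispersed white matter also changes axon packing, myelination and cellularity.

Would that contamination be large enough to matter? Pure dispersion leaves l=0 unchanged and lowers l=2. At your b values, much of the extracellular signal is attenuated, even in fixed tissue, so a 10% fall in axonal fraction could lower both invariants by something approaching 10%. Meanwhile, averaging thousands of voxels shrinks random error perhaps tens of times. Even a modest correlated density change would thus produce a clear l=0 shift that dispersion cannot explain, and the classifier could confidently name a fraction swap. Misregistration and measuring orientation in a plane should mostly weaken the slope, which worries me less than changing its direction.

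So you need the effect of dispersion with the other tissue properties held fixed, and your sections supply proxies for those. For each voxel, I would extract dispersion, myelin stained area fraction and Nissl cell density, then centre and standardise them. Fit each of the four invariants against all three together, with an intercept, using exactly the normalisation and l=2 definition used in training. Keep to a dispersion range where the response is roughly linear.

The four intercepts are your baseline, and the four partial dispersion coefficients, scaled to a step within your simulated range, are your change vector. Estimate its covariance by bootstrapping spatial blocks, since neighbouring voxels are not independent. Before annotating, check that the adjusted l=0 coefficients are near zero, because a remaining shift would suggest composition your stains missed. I'm fairly confident this is the right vector, and I expect it to select the orientation dispersion parameter.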